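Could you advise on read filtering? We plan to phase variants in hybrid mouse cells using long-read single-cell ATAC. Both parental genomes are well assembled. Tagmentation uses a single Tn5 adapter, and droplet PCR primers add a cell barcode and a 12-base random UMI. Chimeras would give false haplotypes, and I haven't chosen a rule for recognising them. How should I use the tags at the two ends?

Reference bias is the usual fear in phasing, but you can align to both parental assemblies. What affects your rule is that two labels on one molecule need not come from two labelling events. When a strand's ends can base-pair, one end can serve as the template for finishing the other.

Your single adapter allows this, and an untagged 3′ end probably loops round and copies the strand's own barcode and UMI. A filter that treats identical UMIs as too improbable to be genuine could remove about half your usable reads. One that demands identical UMIs would lose the genuine molecules tagged by a second primer.

Matching UMIs are normal in these libraries. Expect them in roughly four of five dual-barcode reads, but measure your own share, since that estimate comes from just one platform. Base the chimera filter on the cell barcodes: reverse-complement one tag, let the two barcodes correct each other, and set aside pairs that cannot be reconciled. Then classify the UMI pairs by edit distance, with a threshold rarely met by UMIs shuffled within a cell. Phase with matched, unmatched and single-barcode reads alike, and use one UMI to repair the other only in the matched group.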